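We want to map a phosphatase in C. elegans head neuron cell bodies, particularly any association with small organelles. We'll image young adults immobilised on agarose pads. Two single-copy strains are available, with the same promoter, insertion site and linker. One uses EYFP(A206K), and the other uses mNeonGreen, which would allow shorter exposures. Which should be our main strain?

Best answer: The strains differ in what is attached to the phosphatase, and labels aren't interchangeable passengers. Each has its own tendency to associate. Chemists see this when two peptides seem to mix differently within fibres after their dyes are swapped, probably because the dyes alter their interactions.

For you, a self-associating label would add dots resembling organelles, and you could assign a soluble enzyme to a compartment. Which label does this has to be learned by observation. In these neurons, mNeonGreen alone forms largely immobile foci, probably aggregates, even though it is monomeric in vitro. They are strongest with multicopy expression but still occur at single copy. EYFP with A206K remains diffuse.

Use the EYFP strain, and compare the other at similar expression. Add tag-only controls matched for promoter, level and age, rather than another mNeonGreen fusion at the opposite end. Trust dots shared by both fusions, absent from the controls and overlapping an organelle marker. Since acid quenches EYFP, check any mNeonGreen-only dots against a lysosomal marker.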